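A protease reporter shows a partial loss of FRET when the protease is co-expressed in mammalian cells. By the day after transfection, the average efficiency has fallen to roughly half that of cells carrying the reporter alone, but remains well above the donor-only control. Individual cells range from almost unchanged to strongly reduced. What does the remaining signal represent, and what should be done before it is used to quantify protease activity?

The remaining signal is most likely uncleaved reporter. Each molecule is either intact or cut, so half the efficiency suggests that roughly half is intact, assuming the fragments separate and are equally stable. That pool reflects continuing synthesis as well as cleavage. The spread between cells probably comes from unequal co-transfection, with almost unchanged cells expressing little protease.

Check this first by blotting for the fluorescent proteins, alongside reporter-only cells. A substantial full-length band confirms incomplete cleavage. If nearly everything is cut, suspect fragments that stay associated, which monomeric fluorescent proteins should fix, or bystander FRET, which rises with expression, especially on membranes. Co-expressed separate donor and acceptor give a better fully cleaved baseline than donor alone.

Before quantifying, mark protease expression with a spectrally distinct protein, such as mCherry linked through 2A for a CFP/YFP reporter, and plot single-cell FRET against that marker within a narrow range of reporter brightness. If FRET plateaus above baseline even at high protease levels, check that both proteins occupy the same compartment. If it is still falling at the highest levels, cleavage is slow, possibly because an adjacent fluorescent protein obstructs the site. For TEV, keep glycine immediately after the cut and try a charged spacer of about ten residues, such as a FLAG tag, before the downstream domain. Compare designs at the same modest protease dose, since saturation hides differences.

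Scale the readings between an uncleavable reporter and the fully cleaved baseline, and include a catalytically dead protease. Then use an inducible protease and measure initial rates, or sample several early times, because a single next-day value reports accumulated cleavage and is not proportional to activity.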